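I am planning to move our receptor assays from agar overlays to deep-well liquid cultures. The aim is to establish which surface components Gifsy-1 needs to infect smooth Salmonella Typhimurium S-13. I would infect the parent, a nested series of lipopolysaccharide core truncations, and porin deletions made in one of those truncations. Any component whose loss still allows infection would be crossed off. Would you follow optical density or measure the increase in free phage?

Measure the increase in free phage, and add a waaB deletion in the smooth parent to your plate. A temperate phage may change turbidity only modestly, but the extra strain matters more than the readout.

On this host, attachment requires the side fiber to bind Gal II, the core's branch galactose, while O-antigen blocks the tail tip's access to proteins. Your truncations also lose O-antigen, opening an OmpC route that needs no Gal II. Moving to liquid leaves that double change in place, so you could cross off an essential sugar.

1. Delete waaB to remove Gal II. Confirm by silver staining that O-antigen remains, and prepare a complemented strain. This tests the branch only.
2. Delete O-antigen synthesis genes in the parent to obtain a rough control with a complete core. Comparing truncations with it isolates the effect of core loss.
3. Delete ompC and any other candidates in both smooth and rough backgrounds, to identify proteins that matter only after O-antigen is gone.
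4. Infect all strains at matched cell densities and phage inputs. Titre starting and final supernatants on one indicator strain, and include uninfected wells to reveal any resident prophage release.
5. Measure adsorption even where phage multiplies. Combine 200 µL of cells at 10^9 CFU/mL with 200 µL of phage at 10^7 PFU/mL for 20 minutes at 37°C. Spin for 2 minutes at 12,000 rpm and 4°C, then titre the supernatant. The fraction adsorbed is 1 − (supernatant titre ÷ cell-free control titre). A partial defect shows a contribution, but cannot establish a strict requirement in smooth cells.

If the waaB mutant resists until complemented while truncations support infection, record Gal II as required in the wild type and do the remaining mapping in smooth cells.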